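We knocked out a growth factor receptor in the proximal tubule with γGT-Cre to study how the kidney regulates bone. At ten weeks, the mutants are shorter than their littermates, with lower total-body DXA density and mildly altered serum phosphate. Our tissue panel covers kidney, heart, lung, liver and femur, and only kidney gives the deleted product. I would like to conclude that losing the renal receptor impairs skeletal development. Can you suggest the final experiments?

A total-body DXA value comes from dividing mineral content by projected bone area, with vertebrae contributing to both. Wedging or fusion can therefore shift it either way while also shortening the animal. That matters because γGT-Cre can excise in the spine of a mouse whose femur tests clean.

Start by adding lumbosacral spine to your panel for several mutants, ideally with cord and vertebrae apart, plus ear to detect germline deletion. Take spinal radiographs regardless of outward appearance, check pups for curly tails, and compare defect frequencies between genotypes.

Then reanalyze the femurs alone. Should the spine prove positive, your two headline measurements may be confounded, but a deficit in unrecombined femur with matching phosphate and hormone changes would still support a systemic effect. You could have both.

Finish with a reporter cross to see whether recombined spinal cells express the receptor, and an adult-induced tubular knockout to see which defects persist at similar renal dysfunction. These checks matter because the existing evidence is slim and has not identified the cells involved.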